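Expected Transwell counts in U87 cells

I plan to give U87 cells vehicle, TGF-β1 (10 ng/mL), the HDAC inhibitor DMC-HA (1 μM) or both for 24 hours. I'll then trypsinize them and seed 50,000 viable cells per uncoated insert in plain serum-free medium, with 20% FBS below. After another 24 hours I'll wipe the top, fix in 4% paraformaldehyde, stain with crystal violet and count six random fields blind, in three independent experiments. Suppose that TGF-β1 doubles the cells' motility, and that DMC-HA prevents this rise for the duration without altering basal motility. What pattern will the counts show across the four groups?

The count reflects stained cells on the underside of the membrane, so it depends on how many healthy cells were loaded, what fraction crossed, and whether they then died or divided. An HDAC inhibitor could therefore lower it through toxicity or growth arrest without affecting movement. Here, however, equal numbers of viable cells are seeded after treatment, which cancels differences in growth or survival over the first day, and no drug is present in the insert. Only lingering effects remain. To mimic complete inhibition, these would have to halve the count. Delayed death on that scale is not suggested by anything given, and division is limited because the cells start in serum-free medium and spend only part of the 24 hours on the serum side. The DMC-HA-only group also exposes this problem: general toxicity would pull it below vehicle, whereas an inactive drug would leave the combination as high as TGF-β1 alone.

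A second consideration is compression of the difference. U87 cells are motile and 20% FBS is a strong attractant, so the count cannot double if most vehicle cells have already crossed. That would require about half or more of the input to cross at baseline, or the underside to become too crowded to count. These are ordinary Transwell conditions, and some compression is more plausible than loss of the effect. Uncoated inserts are appropriate for motility, although they do not measure matrix invasion.

With the stated effects lasting through the assay, the counts should be highest with TGF-β1 alone and similar in the other three groups. Relative to vehicle at 1, the rough expectation is 2 or somewhat less for TGF-β1, 1 for DMC-HA alone, and 1 for the combination. That pattern would support prevention of TGF-β1-induced migration with basal migration spared.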